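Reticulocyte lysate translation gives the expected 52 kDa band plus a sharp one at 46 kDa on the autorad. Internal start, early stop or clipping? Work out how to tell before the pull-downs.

My best bet is an internal start, which is common in reticulocyte lysate. Losing 6 kDa means about 55 residues, so I'll look for an in-frame AUG near codon 55 and check whether the first AUG has a weak Kozak context.

The quickest experiment is to translate for 30 minutes, add 100 µg/mL cycloheximide, and sample over another hour. If 52 converts to 46, it's clipping. A steady ratio favors a start or stop problem, though cleavage during synthesis remains possible. I'll treat one aliquot with RNase A to exclude a tRNA-linked species. If I have a terminal tag or antibody, I'll also immunoprecipitate after denaturation. An internal start retains only the C terminus, while an early stop retains only the N terminus.

For an internal start, changing the candidate methionine to leucine should remove the band and settle it. A stronger Kozak context and capped RNA should also reduce it. For an early stop, I'll sequence the plasmid, check the transcript on a gel and make sure my linearizing enzyme doesn't cut within the ORF. For clipping, I'll shorten the reaction and add protease inhibitors.

If the band persists, I can still do the pull-downs, quantifying the 52 kDa band against its own input. Should only that form bind, the missing end may be part of the binding site.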